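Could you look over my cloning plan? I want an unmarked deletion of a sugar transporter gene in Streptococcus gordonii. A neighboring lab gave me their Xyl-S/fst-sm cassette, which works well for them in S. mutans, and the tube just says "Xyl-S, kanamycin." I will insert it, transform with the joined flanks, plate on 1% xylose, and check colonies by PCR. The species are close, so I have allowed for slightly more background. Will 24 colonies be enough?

That depends on which repressor is in the tube. XylR(A7S) and XylR(A7T) select equally well in S. mutans, but in S. gordonii you should expect roughly thousandfold selection from A7T and essentially none from A7S. Strain coverage is thin, so check yours.

1. Sequence the repressor, promoter, ribosome binding site, and toxin gene. Obtain A7T if you lack it.
2. Insert A7T at the transporter locus, with the donated version in parallel if it differs.
3. Before replacing anything, plate dilutions of several clones with and without xylose. Divide uninduced CFU/mL by induced CFU/mL to get R. Require at least 1,000 and normal uninduced growth.
4. If R is near one, change variants. A second locus will help distinguish a host problem from a site problem.
5. For replacement frequency f, calculate p = f/(f + 1/R) and screen ln(0.05)/ln(1 − p) colonies for a 95% chance of a hit.

At f = 0.001, your 24 colonies are ample with working selection, but you would need thousands without it. Include a no-DNA control, confirm kanamycin sensitivity, sequence the deletion, and complement any phenotype.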